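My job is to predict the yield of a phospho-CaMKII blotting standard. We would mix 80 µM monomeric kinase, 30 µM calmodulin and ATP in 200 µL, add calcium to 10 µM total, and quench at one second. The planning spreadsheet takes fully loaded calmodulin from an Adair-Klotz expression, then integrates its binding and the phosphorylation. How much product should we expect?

One stage in this chain is assumed to be instantaneous while the rest are timed. If that stage involves filling several sites from a small supply, the finished form may be much rarer than calculated, and everything downstream inherits the excess.

I have one calcium ion per three calmodulins, and one second. Probably few molecules will have both lobes full at once. So I could promise plenty of standard and deliver a barely visible band.

In this regime equilibrium loading predicts about a hundredfold more autophosphorylation than lobe-resolved kinetics, even after the severalfold loss from letting only the full form bind. I'll recalculate with nine loading states, each free or kinase-bound, conserving calcium and checking that fully loaded species total no more than 2.5 µM. Since that factor hasn't been verified at the bench, I'll quote the kinetic yield as provisional and ask for one pilot reaction.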